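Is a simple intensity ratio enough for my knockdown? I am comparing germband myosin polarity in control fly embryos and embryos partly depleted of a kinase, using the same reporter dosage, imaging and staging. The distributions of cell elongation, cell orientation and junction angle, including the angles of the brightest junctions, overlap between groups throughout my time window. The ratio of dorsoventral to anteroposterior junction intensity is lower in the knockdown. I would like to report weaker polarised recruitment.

Yes, your ratio is suitable. Scores tied to body axes become misleading when one group's tissue is pulled or deformed differently, so that its enriched junctions lie closer to the scoring axis. The score then rises even though those junctions have gained nothing, and you would need each cell's orientation-independent amplitude to judge recruitment.

Your orientation distributions match, including those of the bright junctions. Any loss of signal through misalignment therefore applies to both groups and cannot explain the difference.

Carry on with the same angle bins and background subtraction for every movie. Divide mean dorsoventral intensity by mean anteroposterior intensity for each embryo and time point, and report the group difference with a confidence interval, using embryos as replicates. Show the two class means as well, so that readers can see which one changed.

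You can describe the result as weaker polarised recruitment in this window. How much deformation affects myosin varies between reports, so check the angle distributions again if you extend the analysis to later stages.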